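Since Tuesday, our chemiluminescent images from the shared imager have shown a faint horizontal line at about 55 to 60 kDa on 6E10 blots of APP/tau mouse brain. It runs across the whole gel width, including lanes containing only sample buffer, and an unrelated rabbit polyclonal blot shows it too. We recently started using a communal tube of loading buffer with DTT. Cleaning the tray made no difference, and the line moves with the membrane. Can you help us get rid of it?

This is most likely keratin contamination in the communal loading buffer. Keratins run at about this size, and reducing agent makes the artifact more prominent.

- Replace the buffer and DTT with fresh stocks, using gloves and filter tips, and freeze single-use aliquots.
- Confirm by running old and new buffer alone, separated by unloaded lanes. A line only with the old buffer identifies the source.
- If it appears everywhere, replace the running buffer, wash the tank and plates, and try a precast gel.
- If it persists, test secondary alone and try a different or more dilute secondary.

Prepare new samples from untouched lysate, since those already in the old buffer remain contaminated. Avoid quantifying that region on affected blots, where it could pass for Aβ*56.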